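Every sequencing read from one cell clone carries the same stretch of genome beside its inserted vector. Demand a close match to the reference genome, and those reads can fail together, possibly because that stretch differs from the reference. A dominant clone vanishes while the others swell. A fixed cutoff can erase a whole class and leave a plausible result.

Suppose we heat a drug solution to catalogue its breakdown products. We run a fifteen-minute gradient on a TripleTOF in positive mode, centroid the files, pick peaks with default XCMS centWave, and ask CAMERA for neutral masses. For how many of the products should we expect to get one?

Here too, an automatic bar comes before any inspection, and whatever characteristically falls short will disappear together. The bar is centWave's prefilter, which demands three scans at intensity 100 or more. The vulnerable class is the weak adducts and fragments. CAMERA needs two related ions to infer a mass, so expect fewer masses than products, perhaps far fewer.

On centroided TripleTOF data, this default can remove most companion ions while sparing most protonated ones, so your peak table will look healthy. Start with `prefilter = c(0, 0)`. Group by retention time, and don't insist on closely matching peak shapes. Then list the co-eluting ions of the drug and its known impurities from raw spectra, including dilute injections, and accept only settings that keep those ions together.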